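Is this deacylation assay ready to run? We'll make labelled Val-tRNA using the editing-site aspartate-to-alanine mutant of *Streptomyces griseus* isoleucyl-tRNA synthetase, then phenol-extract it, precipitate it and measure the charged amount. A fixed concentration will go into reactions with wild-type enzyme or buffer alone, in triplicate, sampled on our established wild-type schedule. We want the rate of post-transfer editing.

Best answer: Most people would ask about spontaneous hydrolysis of the substrate, but your buffer-only reactions measure that.

What caught my eye was the use of a supposedly selective mutant in a kinetic experiment. Knocking out one activity can weaken others housed in the same protein. This particular substitution slows synthesis about threefold, so anyone timing the mutant on a wild-type schedule risks stopping too early.

For that to distort a rate, though, the altered protein must be in the reaction being timed. Yours only makes the substrate, and the phenol removes it. Since you dispense the product by its measured amount, the speed at which it was made has no bearing on the assay.

Run it as written, on your usual schedule. Fit the loss of Val-tRNA in both sets, and subtract the buffer-only rate constant.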